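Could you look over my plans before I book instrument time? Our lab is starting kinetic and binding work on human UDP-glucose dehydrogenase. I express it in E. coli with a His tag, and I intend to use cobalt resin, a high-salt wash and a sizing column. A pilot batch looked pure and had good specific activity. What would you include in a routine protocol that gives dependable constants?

Add a borate wash before elution. Your enzyme will carry UDP-4-keto-xylose from the host on roughly three quarters of its subunits, and salt, sizing and dialysis will not dislodge it. This inhibitor produces a lag that looks intrinsic, roughly doubles the UDP-glucose Km and raises the NAD+ Km far more. Neither gels nor specific activity will warn you.

1. Using 50 mM Na/K phosphate, pH 7.8, wash to baseline with 300 mM NaCl plus 5 mM imidazole, then 1 M NaCl, then 10% glycerol.
2. Switch to **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm is over. Twenty column volumes is a starting guess. Leave out glycerol, which complexes borate and lowers the pH.
3. Elute with 300 mM imidazole in phosphate, and dialyze.
4. Boil a concentrated aliquot for one minute and spin it. Supernatant A262/9,820 gives molar nucleotide, which should be negligible relative to subunits. Otherwise, wash longer.
5. Assay 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, ideally by stopped flow. You should see no lag.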